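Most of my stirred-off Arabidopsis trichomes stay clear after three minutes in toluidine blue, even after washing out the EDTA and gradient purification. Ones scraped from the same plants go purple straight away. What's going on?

Most likely three minutes is just too short. Stirred trichomes should get about an hour in toluidine blue, probably because they come off largely undamaged and the dye enters slowly. Scraping tears them, which would give the dye immediate access to the wall.

Leave an aliquot in your usual stain for an hour in the dark. View them in water, because ethanol after staining weakens the purple. If you're comparing samples, try 5, 30, 60 and 120 minutes first, then use one time at which the purple fraction has stopped rising in all of them.

The quickest check on the cause is to crack some stirred trichomes under a coverslip and stain them briefly beside uncrushed ones. If purple spreads from the breaks, the problem is access and your preparation is fine. Look at the few that already stain, too, as I'd expect colour mainly at snapped branches or open bases.

If they resist the long stain, try ruthenium red on another aliquot. If that turns red, pectin is present, so briefly vortex some with glass beads before toluidine blue, keeping the rest for morphology.

If both stains stay weak, the EDTA may have extracted pectin, which washing won't restore. Test that by soaking scraped trichomes in the same buffer for the same time, then rinsing and staining. If they now stain poorly, shorten the stirring or lower the EDTA. Don't read paleness after a short stain as less pectin.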